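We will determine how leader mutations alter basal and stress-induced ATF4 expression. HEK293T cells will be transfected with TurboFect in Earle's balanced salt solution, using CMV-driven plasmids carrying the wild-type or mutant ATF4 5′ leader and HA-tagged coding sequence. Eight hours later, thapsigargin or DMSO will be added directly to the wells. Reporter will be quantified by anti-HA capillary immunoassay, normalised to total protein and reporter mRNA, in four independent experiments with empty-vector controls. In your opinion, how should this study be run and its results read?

The cells are transfected in Earle's balanced salt solution, and the drug is added directly eight hours later with no return to growth medium. This solution has no amino acids or serum. Amino acid withdrawal activates GCN2 and eIF2α phosphorylation within roughly an hour, engaging the same leader-dependent switch that thapsigargin triggers through PERK.

A brief exposure followed by recovery would matter little, but here starvation lasts for eight hours and continues through treatment. The DMSO wells will therefore already be stressed. Thapsigargin will probably give a blunted induction, and the shortage of amino acids may also limit reporter synthesis. Sharing the medium across constructs does not cancel this, because the mutations are expected to change how the leader responds to stress. A mutant that raises basal expression could resemble an already derepressed wild type. Normalising to protein and mRNA cannot recover the missing baseline.

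Transfect in complete medium, which TurboFect tolerates, using serum-free diluent only to form the complexes. Alternatively, replace the salt solution with complete medium and allow overnight recovery. Confirm that phospho-eIF2α and endogenous ATF4 are low in DMSO wells and rise with thapsigargin. Then report each construct's mRNA-normalised basal and stressed levels separately, together with fold induction.

As written, the study compares starvation with starvation plus thapsigargin, so the medium must change before it can measure basal and induced expression.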